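In oleate-capped cadmium sulfide (CdS) magic-size clusters, which are tiny particles of a single size, purification with isopropanol and toluene sometimes produces ordinary quantum dots. Trusting a spectrum taken before purification can therefore mean doing structural analysis on a mixture. The oleate coating may be responsible, or the cause may be isopropanol exposure or slow drying.

Temperature alone also switches these clusters between two structures, or isomers. In toluene or cyclohexane, the isomer absorbing at 311 nm becomes the one absorbing at 322 nm at about 45 °C. It returns at 15 °C, with a half-life ranging from under an hour to days. Purified powder can switch too, so cold storage may not preserve the 322 nm isomer.

Results differ between labs, so check your own material.

1. Heat the cadmium oleate and sulfur mixture at 180 °C for 20 minutes. Incubate it for about 20 hours, at 4 °C for the 311 nm isomer or 60 °C for the 322 nm isomer. Record its ultraviolet-visible absorption spectrum.

2. Add about 160 mg of the mixture to 3 mL of isopropanol and 1 mL of toluene. Centrifuge, and dry the precipitate quickly under vacuum. Redisperse a little and immediately record another spectrum.

3. If the peak stays in place and about 10 nm wide, with no new absorption at longer wavelengths, keep oleate and recheck each batch. A shift between 311 and 322 nm indicates switching, which alcohol can also trigger. New absorption beyond both peaks suggests dots.

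4. If dots appear, try faster drying or an aprotic precipitating solvent, and check again. Alternatively, make the clusters with phenylacetic acid instead of oleic acid, adjusting the synthesis as needed. This gives powders of both isomers without notable dots, although it isn't established that it beats oleate under identical purification or gives exactly the same core.

5. With either coating, hold some powder at your planned storage and measurement temperatures for the planned times. Take a spectrum immediately on redispersing. If the ratio of 311 to 322 nm absorption holds and no dots appear, proceed. If the ratio changes here or during purification, try shorter times or a different temperature, exclude moisture and alcohol, and retest.

Whether dots form with other precipitating solvents, or in clusters such as CdSe or InP, isn't established, so compare spectra there too.

Oleate remains suitable for solution spectra, kinetics and mass spectrometry on unpurified mixtures, which stay free of detectable dots during the incubation above. For structural analysis, use a powder that passes both checks, and accept the data only if its spectrum still matches afterward.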